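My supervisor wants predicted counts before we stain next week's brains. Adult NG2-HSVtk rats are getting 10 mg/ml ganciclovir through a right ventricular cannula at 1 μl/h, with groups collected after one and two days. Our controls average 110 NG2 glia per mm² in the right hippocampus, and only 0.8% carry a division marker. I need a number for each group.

It is tempting to predict modest losses, since so few cells start out vulnerable. But killing them sets their neighbors dividing while the drug is still arriving, and this seems to sweep through the population within two days.

For day one I will write 110 × 0.15, or about 17 per mm², with wide scatter. For day two I will write under 110 × 0.01, meaning about one at most. Reports from elsewhere disagree, so I will test these predictions with NG2/Olig2 double staining and give BrdU during infusion to look for recruitment.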